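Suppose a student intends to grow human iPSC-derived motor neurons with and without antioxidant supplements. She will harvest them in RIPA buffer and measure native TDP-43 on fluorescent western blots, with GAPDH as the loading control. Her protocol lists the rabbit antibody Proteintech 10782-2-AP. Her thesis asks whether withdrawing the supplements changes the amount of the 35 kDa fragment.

**1. Would a crisp full-length band, with nothing beneath it, answer her question?**

No. Her antibody shows full-length TDP-43 but does not reliably detect the scarce fragment in iPSC-derived neurons or SH-SY5Y cells. The fragment could change while her blot looked the same.

**2. What should she try, and how sure is it to work?**

She should start with Abcam ab57105, which shows both full-length protein and a faint 35 kDa band in SH-SY5Y RIPA lysates. That evidence is limited, laboratories get differing results, and no advantage is established in neurons. She must therefore probe identical sets of supplemented, unsupplemented and TDP-43 knockdown neuron lysates with each antibody, then inspect both overexposed.

**3. How does she choose?**

She needs a 35 kDa band that weakens with knockdown, which supports but does not prove its identity. It must also be strong enough in controls to remain measurable after any drop she hopes to detect. If one antibody delivers this, she uses it, and if both do, either serves. Otherwise she writes "undetected" and makes no claim of absence.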